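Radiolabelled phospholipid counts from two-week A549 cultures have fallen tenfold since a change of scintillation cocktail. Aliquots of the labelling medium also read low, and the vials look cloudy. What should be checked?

Check that the new cocktail can hold your sample volume. Cloudiness suggests phase separation, and the low medium counts point to counting rather than the cells.

1. Confirm that the cocktail accepts aqueous samples. Try 100 µL of labelling medium in 5 to 10 mL, shaken until clear, alongside the old cocktail if available.
2. Check quench by spiking a sample with known activity. Evaporate lipid extracts fully before adding cocktail, since chloroform quenches strongly.
3. Count a sealed standard. If that also reads low, check the isotope window and calibration.

If cloudiness persists, return to the old cocktail or use one with high aqueous capacity. Keep the affected vials, since adding compatible cocktail may rescue them, and run a matching quench curve before comparing dpm with earlier results.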